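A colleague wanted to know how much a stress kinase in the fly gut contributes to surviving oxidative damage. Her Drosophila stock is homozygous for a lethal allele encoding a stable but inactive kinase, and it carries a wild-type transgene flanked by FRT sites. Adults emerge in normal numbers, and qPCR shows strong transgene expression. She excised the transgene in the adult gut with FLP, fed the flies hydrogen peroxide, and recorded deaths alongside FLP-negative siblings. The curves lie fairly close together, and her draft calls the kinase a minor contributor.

The conclusion depends on the FLP-negative flies having normal stress tolerance, which has not been tested. All their active kinase comes from the transgene, and it may have to compete with inactive kinase for partners. That supply could be enough for development and still fall far short during peroxide feeding. Two impaired groups would give similar curves even if the kinase were crucial.

The essential repair is to add siblings with an endogenous wild-type allele. She should cross to obtain homozygous and heterozygous transgene carriers, each with and without FLP. FLP-negative heterozygotes become the reference, while rescued homozygotes are analyzed separately as possible partial mutants.

Next, she should measure total kinase protein in dissected guts, because strong transcription can yield very little additional protein. If R is the level in rescued homozygotes divided by that in flies lacking the transgene, the wild-type share is roughly (R − 1)/R. A ratio of 1.25 would mean one fifth, compared with a nominal half in an ordinary heterozygote. This assumes that the amount of mutant protein stays constant, so she should also compare substrate phosphorylation and target gene induction after peroxide.

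She should then pilot all four genotypes over the entire feeding period, scoring survival often and staining guts for cell death. A short pilot could mistake delayed damage for protection. Dissections in the main experiment should come before the weakest group declines, and any later sampling needs a pilot with less peroxide.

Her original control is acceptable only if it matches the heterozygotes in signaling, gut injury and survival. It might, since some transgenes rescue fully, and no protein ratio is known to guarantee protection. Until she has checked, the draft should not call the kinase's contribution minor.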